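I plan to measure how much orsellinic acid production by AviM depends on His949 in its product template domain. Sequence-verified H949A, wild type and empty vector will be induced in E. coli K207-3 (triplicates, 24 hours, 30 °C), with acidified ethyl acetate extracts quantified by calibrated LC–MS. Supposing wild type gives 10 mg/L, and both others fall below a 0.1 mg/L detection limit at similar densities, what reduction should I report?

I start by picturing the mutant protein after induction. It has to fold, receive its phosphopantetheine arm from Sfp, build a tetraketide, then close and release the ring over a day at 30 °C. Losing His949 could stall ring closure, but it might instead destabilize the protein or disturb chain building. Could that account for the whole loss? It would take near-complete inactivation from one alanine substitution in a separate domain, which is possible but less likely than a local defect. Either way, production would still depend on that residue. The distinction changes the mechanistic explanation, while leaving the measured reduction intact.

Next I follow any product that does form. It sits in the same medium, at similar cell density, and meets the same acid and ethyl acetate as the wild-type product. Some could decarboxylate or escape extraction, but I see no reason for a hundredfold selective loss. Spontaneous ring closure could only add signal, and evidently yields less than the detection limit.

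Taking 0.1 mg/L as the limit in the original culture, the mutant retains less than 0.1 divided by 10, or 1%, of wild-type production. I would report that H949A reduces orsellinic acid titre by more than 99%, or more than 100-fold, with none detected, as with empty vector. I would give this as a bound rather than 100%. Attributing the loss specifically to cyclization would need comparable soluble protein and evidence of continued chain building, such as triketide or tetraketide pyrone shunt products.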